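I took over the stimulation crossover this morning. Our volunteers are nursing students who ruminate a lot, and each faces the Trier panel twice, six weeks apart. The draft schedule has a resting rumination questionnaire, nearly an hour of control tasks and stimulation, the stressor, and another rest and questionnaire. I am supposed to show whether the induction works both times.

My change scores will span that whole hour, when rumination may already be falling. On the return visit, reliable increases could nearly vanish, and perhaps a third of these students could finish reliably lower, even with pulse, stress and negative mood rising. That wouldn't prove failure or reversal, because an early dip can hide a rebound.

I'll keep the resting questionnaire, add one immediately before the stressor, and compare final scores with both, visit by visit. The dip isn't confirmed for second visits alone, so I need to look for it myself.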